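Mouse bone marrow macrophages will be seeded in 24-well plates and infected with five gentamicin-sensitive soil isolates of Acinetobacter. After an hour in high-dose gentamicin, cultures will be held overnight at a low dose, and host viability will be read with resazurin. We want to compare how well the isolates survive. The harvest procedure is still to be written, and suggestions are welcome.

The draft judges a population in a compartment that it may be able to leave. Whatever remains there depends on departures as well as on the process of interest. Fly cells, for example, start expelling a fluorescent tracer within minutes of swallowing it, so their brightness understates their intake.

Here, bacteria leaving macrophages alive would die in the gentamicin, making a frequent leaver look well cleared, even with normal resazurin readings. Whether these isolates differ in release needs testing, so I suggest this harvest.

1. Lyse and plate baseline wells after the high dose.
2. Two hours before harvest, wash twice, plate the last wash and add antibiotic-free medium.
3. Plate each well's entire supernatant and its lysate separately.
4. Check each isolate for growth by timed colony counts of macrophage-free supernatant, since optical density can miss early divisions. Shorten the window if counts rise. Twenty minutes may suffice, but confirm detection.
5. Report retention against baseline, with the fraction released alongside.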